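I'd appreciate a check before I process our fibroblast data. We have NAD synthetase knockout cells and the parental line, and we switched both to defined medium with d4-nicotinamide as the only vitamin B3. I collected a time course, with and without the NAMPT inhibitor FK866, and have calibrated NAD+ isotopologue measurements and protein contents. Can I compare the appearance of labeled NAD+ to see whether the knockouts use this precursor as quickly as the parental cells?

Yes, label incorporation answers your question. It can mislead when synthetase-deficient tissue receives ring-labeled nicotinic acid, because BST1 can exchange the base of nicotinic acid riboside for unlabeled nicotinamide, producing NAD+ with no tracer in it. Your precursor is nicotinamide itself. NAMPT and the NMNAT enzymes carry its ring straight into NAD+, with no acid riboside or synthetase step along the way.

Go ahead with the standard analysis. Correct for natural isotope abundance, sum the deuterated NAD+ species, and normalize to protein. Be sure to include M+3 as well as M+4, since one deuterium is lost as NAD+ is repeatedly reduced and oxidized. Counting only M+4 would underestimate synthesis.

Plot labeled NAD+ against time, fit the early, approximately linear portion for each independent replicate, and compare the slopes between lines with a confidence interval. Using amounts keeps a difference in pool size from distorting that comparison. FK866 should largely suppress incorporation, confirming that you are measuring salvage through NAMPT. You can then report the slopes as rates of nicotinamide incorporation.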